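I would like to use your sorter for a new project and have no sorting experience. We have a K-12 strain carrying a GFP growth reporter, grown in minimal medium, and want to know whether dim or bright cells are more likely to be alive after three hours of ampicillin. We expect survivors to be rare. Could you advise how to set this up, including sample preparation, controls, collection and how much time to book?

I'd sort dim and bright cells before adding ampicillin, then treat each fraction and count survivors both in liquid, by most probable number (MPN), and on plates. Sorting afterwards is harder to interpret, because most cells have lysed and fluorescence may have changed. Please send us your biosafety details, expected survival and reporter design, since dim means slow growth for a ribosomal promoter but fast growth for GFP dilution.

Bring about 5 mL of exponential culture at 10⁶ to 10⁷ cells/mL in filtered minimal medium, plus a GFP-negative parent and growing and stationary reporter cultures for setting gates. We would use a 70 µm nozzle, a side-scatter trigger and purity mode, collecting the dimmest and brightest 10% and an all-cell fraction, then reanalysing a little for purity.

Collect into tubes containing 1 mL of medium, aiming for a million cells each, which gives 100 survivors at 0.01%. Equalise density and sheath content, take starting counts both ways, and promptly add ampicillin, typically 100 µg/mL. After three hours at 37°C, remove the drug and resuspend in 1 mL of your minimal medium. Make eight tenfold dilution series in that medium (50 µL into 450 µL), and use an MPN calculator once no new wells turn turbid, which may take days. Plate the rest and count at 24 and 48 hours. Rich agar may miss more wall-damaged survivors from the faster-growing fraction, so rely on MPN if the methods disagree. Include unsorted and drug-free controls, because sorting can pause growth and alter survival.

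Book a two-hour assisted pilot, then three hours on each of three days. At 5,000 events per second, a million cells from a 10% gate takes about 40 to 60 minutes. Run a bench kill curve first, as survival below 0.001% would call for wider gates or longer sorts.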